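If you worked on yeast, you would probably assume that warming normal cells alongside a heat-sensitive mutant makes a perfect control. But an hour at 37°C can itself curb the granules that appear when glucose is withdrawn, possibly by inducing chaperones. With the control already suppressed, a real defect has little room to show.

And if you tested proteins for bursting red blood cells, you would trust buffer alone. Yet cells can burst more readily there, probably for lack of a protective protein coat, so weak activity gets subtracted away. In each case the control moves in the direction expected of the test, and the gap closes.

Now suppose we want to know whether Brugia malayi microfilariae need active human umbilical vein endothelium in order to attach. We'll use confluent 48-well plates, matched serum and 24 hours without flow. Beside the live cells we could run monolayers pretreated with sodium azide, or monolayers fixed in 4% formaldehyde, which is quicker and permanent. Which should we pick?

Notice that we must do something substantial to obtain our cells that do nothing. If that step produces the response we're attributing to activity, we'll underestimate activity's contribution. The fixed monolayer is our warmed yeast or our bare buffer, and if it outbinds live cells, we may even announce that endothelium fights worms off.

No analogy could tell you that it does outbind them. That is a particular fact about this system: fixation can push adherence up tenfold or more, whereas azide-treated cells appear to bind roughly as live ones do. Unmasked binding sites are one unproven explanation. The evidence is thin and other labs' results are mixed, so check with a separate fixed arm, and regard it as an altered surface.

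For the activity question, pick azide. Raise the dose until the cells are just inactivated but still confluent, treat for two hours at 37°C, and wash five times. Include coated cell-free wells and make sure that the worms move normally. Then, because azide's effect can reverse, verify inactivity and coverage after washing and again at 24 hours before you compare those counts with the live ones.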